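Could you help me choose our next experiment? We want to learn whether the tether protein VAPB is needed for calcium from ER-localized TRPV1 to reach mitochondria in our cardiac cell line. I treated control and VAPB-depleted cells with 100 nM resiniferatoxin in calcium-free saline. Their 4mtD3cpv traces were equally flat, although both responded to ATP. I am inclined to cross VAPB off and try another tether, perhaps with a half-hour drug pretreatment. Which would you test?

Comparing FRET ratios after an ATP check is standard, but it cannot exclude a tether when your control cells show no transfer to lose. ATP releases a burst, whereas a slow leak may raise matrix calcium too little for 4mtD3cpv to register.

Retest VAPB with the more sensitive mito-R-GECO1. First titrate resiniferatoxin against an ER sensor, allowing that you may need 10 µM. Skip the pretreatment, since half an hour can lower matrix calcium and itself reduce ER–mitochondria contacts.

Two days after transfection, take frames every 5 seconds in calcium-free saline with 1 mM EGTA. Cover baseline, several minutes of agonist, and finally 1 µM ionomycin. Divide each cell's fluorescence change by its background-corrected baseline, and compare with vehicle. Support for this probe choice is limited, so verify that the control rise depends on TRPV1 and is not matrix alkalinization.

Only then compare the groups. A smaller matrix rise despite equal ER release would implicate VAPB. Clear, equal rises would justify moving to another tether.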